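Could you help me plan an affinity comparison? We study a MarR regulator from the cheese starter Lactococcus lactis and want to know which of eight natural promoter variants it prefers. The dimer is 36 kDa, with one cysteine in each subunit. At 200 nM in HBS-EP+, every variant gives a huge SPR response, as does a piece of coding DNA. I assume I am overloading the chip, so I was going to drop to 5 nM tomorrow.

Stay at 200 nM tomorrow and test for oxidation. Your buffer lets cysteines form disulfides, potentially joining dimers into multimers whose mass conceals sequence preference. Dilution will not undo those bonds. It also costs signal: occupancy is C/(C + KD), so with a KD of a few hundred nanomolar, 5 nM fills only around 2% of sites.

1. Reduce the stock first. Supplement running and dilution buffers with fresh 1 mM DTT, then repeat the same injections.
2. Watch the coding DNA. If it goes quiet while promoters still bind, oxidation was probably responsible. Keep DTT in all subsequent runs.
3. Survey 10, 100 and 1,000 nM before choosing a finer titration for affinities.
4. Calculate Rmax as DNA capture response × (36 kDa/duplex mass in kDa) × 0.78. Reference-subtracted signals far above this near the injection's end suggest multimers or additional sites.

This explanation is not established across the family, so check by mass photometry whether reduction returns larger particles to 36 kDa. Should DTT make no difference, move on to salt, aggregation and bare-surface controls.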